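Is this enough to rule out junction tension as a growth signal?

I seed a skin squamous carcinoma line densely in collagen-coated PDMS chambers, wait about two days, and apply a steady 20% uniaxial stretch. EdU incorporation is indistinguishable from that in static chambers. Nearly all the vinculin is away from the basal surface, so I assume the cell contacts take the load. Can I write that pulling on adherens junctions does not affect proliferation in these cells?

**Best answer:** You can't yet, because two opposing signals could produce that result. Membrane stretch can activate focal adhesion kinase (FAK) even when resting cells show almost no focal adhesions, and FAK can raise proliferation as much as junctions lower it.

The key change is to compare stretch with rest while FAK is blocked. Add PF-573228 to both chambers two hours beforehand and leave it in. Begin at 10 µM, then find the lowest effective dose that keeps cells attached and dividing. Stretch for six hours, add 10 µM EdU, and maintain stretch for another two.

Alongside those chambers, run a vehicle pair, plus control and α-catenin knockdown pairs that both receive inhibitor. For each pair, compute R = stretched EdU fraction/static EdU fraction, and compare log R over four or more independent repeats. Junctional inhibition is supported if the drug brings R below one and α-catenin knockdown undoes that.

This hasn't held in every lab, and some epithelia proliferate more under junctional load. Check your own line by staining basal phospho-FAK Tyr925, which should rise with stretch unless inhibitor is present.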